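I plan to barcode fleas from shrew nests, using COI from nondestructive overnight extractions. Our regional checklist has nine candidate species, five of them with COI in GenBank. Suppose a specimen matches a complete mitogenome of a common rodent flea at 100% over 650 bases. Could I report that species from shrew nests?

Your conclusion would hang on one depositor's label, with some candidates missing from the comparison. A search can only return names that it holds. When an apparently missing species has been filed under another name, it produces a flawless, uncontested, wrong answer.

Any of your four unrepresented fleas could be hiding that way, giving you a false host association. That is only a possibility for your record, but it happens in ticks: the 16S region of mitogenome JN248424.2, labelled Ixodes ricinus, perfectly matches I. acuminatus.

So the hit alone establishes a shared sequence. To establish the species, build a tree of those 650 bases with several independently identified specimens per candidate, sequencing vouchers of the missing four. A sound hit should cluster with others of its name. If they are all distant, suspect it. Report the species once morphology and a second marker agree, and keep the flea.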